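Whenever the part of a sample you lose differs from the part you keep, your measurement describes the wrong mixture. Consider a crab organ that stores a molting hormone in a few small regions. These tear away easily, especially around the molt, and the remainder looks as though it has released nearly everything. Missing material gets a biological explanation.

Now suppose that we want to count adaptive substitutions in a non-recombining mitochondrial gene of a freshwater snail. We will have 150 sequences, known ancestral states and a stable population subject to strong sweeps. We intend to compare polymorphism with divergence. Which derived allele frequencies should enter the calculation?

Choosing frequencies is a dissection, and evidence concentrated at one end is easily cut off. The customary 15–75% window removes our vulnerable region, the nearly fixed variants. These show that sweeps are fixing weakly deleterious mutations on the same unbroken chromosome. Lose them, and you tend to explain those fixations as adaptation.

An intact organ is always preferable, but a wider window needs a diagnosis. Ask whether rare variants, below 15%, are clearly richer in amino-acid changes than middle-frequency ones. With sweeps, that suggests hitchhiking: count everything from 23 to 149 copies. If they aren't, and amino-acid variants accumulate disproportionately near fixation, suspect competing beneficial mutations and stop at 112 copies. If silent variants more than account for a strong accumulation, suspect background selection, and expect that either window may read much too low.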